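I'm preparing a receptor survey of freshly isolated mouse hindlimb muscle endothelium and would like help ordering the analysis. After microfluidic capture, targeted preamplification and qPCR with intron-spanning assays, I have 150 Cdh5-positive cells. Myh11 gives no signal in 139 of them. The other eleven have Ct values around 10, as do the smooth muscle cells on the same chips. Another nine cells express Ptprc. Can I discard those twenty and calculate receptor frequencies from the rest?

Yes, exclusion on detection fits these data. It would be the wrong choice if faint Myh11 ran through almost the whole candidate population, which can occur with endothelium taken straight from the aorta. A yes-or-no rule would then throw away the cells of interest. In your hindlimb sample, 139 candidates have no signal at all, and the few positives are as strong as smooth muscle. That is the pattern expected from ordinary contaminants or doublets.

Work in this order.

1. Check that each capture shows one cell and expresses Gapdh and Hprt, so that a poor lysate is not read as a negative.
2. Remove the eleven Myh11-positive cells and the nine Ptprc-positive cells, and report the two losses separately. This leaves up to 130 cells, and a loss of that size is unremarkable.
3. Convert Ct to expression with 2^(LoD − Ct), using your detection limit, typically 24, and entering zero for undetected reactions.
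4. For each receptor, divide the number of retained cells that express it by the total retained.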